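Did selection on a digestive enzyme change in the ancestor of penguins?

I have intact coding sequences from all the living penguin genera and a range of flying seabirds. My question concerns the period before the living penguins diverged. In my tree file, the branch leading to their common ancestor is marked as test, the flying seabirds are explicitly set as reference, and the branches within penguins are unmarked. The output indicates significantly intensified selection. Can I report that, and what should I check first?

Start by confirming which branches are in the test set, because that determines what the result describes. Yours contains one ancestral branch, so you can read the result in the ordinary way.

RELAX fits ω(test) = ω(reference)^K, where ω is dN/dS. When an entire clade is marked as test, its lineages all have to share K. One subclade can then produce significant intensification even though another is relaxed, and you would need to run the major subclades separately before reporting a direction. Your alignment contains several penguin genera, but their branches are outside the test set. There are no subclades competing to determine K and nothing to split.

Finish with the routine steps:

1. Read the run log to confirm that it counted one test branch and that the branches within penguins stayed out of the reference.
2. Inspect the codon alignment, especially where all penguins differ from the other birds. Misaligned codons, a wrongly annotated exon or a paralogue can imitate a change in selection. Rerun if you correct anything.
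3. Check that the relevant relationships in the tree are well supported and that repeated fits reach similar likelihoods and K estimates.
4. Take the p-value from the likelihood ratio test against K = 1. If this enzyme was one of several genes examined, correct for multiple tests.
5. Look at the fitted ω classes alongside branch-model dN/dS. A K above 1 moves ω values further from 1, which can reflect stronger purifying selection, stronger positive selection or both. It does not by itself demonstrate adaptation.
6. Report K, the test statistic, the p-value and the branch labels.

If those checks hold, write that selection on the enzyme intensified along the penguin stem relative to the sampled flying seabirds. That is the interval you asked about and the one you tested.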